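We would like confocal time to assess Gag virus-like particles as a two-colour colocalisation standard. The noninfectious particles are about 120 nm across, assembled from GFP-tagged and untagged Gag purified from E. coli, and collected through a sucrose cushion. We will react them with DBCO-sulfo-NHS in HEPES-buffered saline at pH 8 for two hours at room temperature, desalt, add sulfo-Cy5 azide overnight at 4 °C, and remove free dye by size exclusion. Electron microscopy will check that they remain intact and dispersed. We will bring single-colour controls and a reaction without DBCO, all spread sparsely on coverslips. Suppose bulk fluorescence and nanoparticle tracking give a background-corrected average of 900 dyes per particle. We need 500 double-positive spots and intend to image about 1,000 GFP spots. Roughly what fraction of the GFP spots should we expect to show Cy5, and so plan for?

If 900 dyes per particle were distributed at random, the spread would be only about thirty, and essentially no particle would go unlabelled. Real particles vary in size and accessibility, so the spread will be wider, but even one carrying a tenth of the average should be easy to see on a confocal. To fall short of your target, more than half of the GFP spots would have to belong to a separate, almost unlabelled population.

Could the average conceal such a population? That would be plausible in material harvested from cells, where vesicles and other debris can take up dye and be counted as particles. Yours are assembled from purified protein, so they have no envelope or accompanying vesicles, and all present much the same lysines to a soluble reagent. The cushion removes most unassembled Gag, while size exclusion removes free dye, and the reaction without DBCO will reveal any that remains or merely sticks. Electron microscopy will show whether aggregates or broken particles are common. Tracking could undercount particles and inflate the average, but even a threefold error leaves 300 dyes on each.

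The optics give little more cause for concern. Closely packed Cy5 can quench itself, so the spots may be dimmer than the dye count suggests, but your estimate comes from fluorescence and already shows that the preparation emits. Energy transfer may dim GFP, which would make some particles harder to find without making those you find Cy5-negative. Your single-colour controls cover bleed-through, and sparse spreading makes chance overlaps rare and partners easy to match despite a small chromatic offset.

I would expect nearly all the GFP spots to show Cy5, probably 95 percent or more, and would plan on 90 percent. The exact figure is a judgement and will depend on your detection threshold, but I would be very surprised by anything near half. Imaging 1,000 spots should give you 900 or more double positives, so book the session as you have planned it.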